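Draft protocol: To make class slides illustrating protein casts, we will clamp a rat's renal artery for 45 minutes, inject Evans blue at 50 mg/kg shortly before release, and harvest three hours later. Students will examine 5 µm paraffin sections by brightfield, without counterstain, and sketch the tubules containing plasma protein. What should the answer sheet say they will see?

Comments: The exercise relies on a colour surviving the passage from whole organ to slide. Strong colours can fail that passage, perhaps through solvent extraction or simply because so little depth remains.

Here the colour at risk is the dye outside vessels. On limited, qualitative evidence, expect blue vessels and red cells among colourless tubules, even if the kidney was dark blue. Students would conclude that hardly any protein had escaped. Showing the leak requires albumin immunostaining:

1. Photograph the bisected kidney to demonstrate gross leak.
2. Quench endogenous peroxidase, apply anti-albumin at 1:1000 overnight at 4 °C, and detect with peroxidase secondary and diaminobenzidine. Include injured sections without antibodies, since hemoglobin also turns the reagent brown.
3. Have students sketch brown lumens as leaked albumin, ignoring vessel contents and small reabsorption droplets.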